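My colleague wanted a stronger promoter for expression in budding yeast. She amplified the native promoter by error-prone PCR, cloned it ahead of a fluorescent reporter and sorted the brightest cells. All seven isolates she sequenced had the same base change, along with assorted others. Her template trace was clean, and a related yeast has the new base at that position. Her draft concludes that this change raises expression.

The draft should describe this change's effect as unknown, because nobody has measured how common it was before sorting. A minor template species can hide beneath a clean trace and then dominate the library after a construction bottleneck. Its descendants pick up their own mutations, so seven different sequences need not represent seven origins. The match to another yeast does not resolve this.

A neutral change at starting frequency f appears in all k isolates with probability f^k. If f were 0.9, seven out of seven would happen nearly half the time.

She should plate the unsorted library, selecting only for the plasmid, and sequence about four colonies chosen regardless of brightness. If they carry the change, it is probably background, and the differences among her bright isolates become the better leads. If they lack it, it is unlikely to have dominated, although showing enrichment will take more colonies.

Either way, she should rebuild the shared change and other candidates individually in a purified, verified promoter clone and compare fluorescence with the original in fresh transformants.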